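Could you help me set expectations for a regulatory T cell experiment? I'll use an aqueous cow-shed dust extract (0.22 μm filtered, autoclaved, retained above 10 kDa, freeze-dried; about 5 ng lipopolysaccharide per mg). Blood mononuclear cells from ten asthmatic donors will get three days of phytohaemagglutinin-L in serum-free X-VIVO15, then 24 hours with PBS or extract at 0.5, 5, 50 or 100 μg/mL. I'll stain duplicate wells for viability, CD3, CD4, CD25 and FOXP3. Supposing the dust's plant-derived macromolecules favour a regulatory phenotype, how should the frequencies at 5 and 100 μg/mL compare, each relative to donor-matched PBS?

I'll follow the plant material first. Filtration removes particles and the 10 kDa cut removes small molecules. Autoclaving denatures many proteins, but soluble polysaccharides should largely survive and redissolve after freeze-drying. In the well, some glycans might bind residual phytohaemagglutinin, but three days of activation will already have happened.

Endotoxin travels with them, so could it mimic their effect? I get 25 pg/mL at 5 μg/mL and 0.5 ng/mL at 100 μg/mL. The higher amount could stimulate monocytes, but serum-free medium lacks the serum binding protein and soluble CD14 that sensitise them. It would need to shift FOXP3 indirectly within a day in strongly activated cultures, so I doubt it dominates.

Finally, I follow the cells into the gate. Activated conventional cells also express CD25 and FOXP3, raising the baseline, but matched PBS wells share that activation. Twenty-four hours allows little expansion, so any gain will largely reflect induced or maintained expression, without establishing suppressive function.

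On your supposition, I expect CD25+FOXP3+ frequency among live CD4 T cells to be modestly above donor-matched PBS at 100 μg/mL, with a smaller rise at 5 μg/mL that may be indistinguishable from PBS.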